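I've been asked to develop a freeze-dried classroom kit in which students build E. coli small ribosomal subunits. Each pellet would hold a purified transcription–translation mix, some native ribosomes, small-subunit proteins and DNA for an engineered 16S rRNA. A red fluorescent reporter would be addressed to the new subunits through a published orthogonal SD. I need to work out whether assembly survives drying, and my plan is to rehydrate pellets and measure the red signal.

What else could turn a tube red? The native ribosomes could, even if assembly were dead. In ordinary PURE, their output from orthogonal reporters ranges from undetectable in some labs to about a tenth of normal expression in others. I shouldn't assume silence in a dried mix.

So my first pellets will contain no engineered 16S DNA. I need three with the orthogonal reporter, three with a normal-SD reporter and three blanks lacking 30S, with native subunits otherwise at the kit's concentration. I'm looking for bright normal-SD tubes and orthogonal tubes that match the blanks.

Should the orthogonal tubes glow, I can try swapping the standard strong SD and the anti-SD for their complements, with bS1 starting at 0.5 µM because that pair's signal leans on it. The swap gives about fourfold less leak with reconstituted E. coli 30S and sfGFP. Native subunits, a red reporter and drying go beyond that, so the replacement would get the same nine pellets.

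I'll dry the published pair's test batch first, and put it in the kit if it is blank-level with native subunits and red with matched ones.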